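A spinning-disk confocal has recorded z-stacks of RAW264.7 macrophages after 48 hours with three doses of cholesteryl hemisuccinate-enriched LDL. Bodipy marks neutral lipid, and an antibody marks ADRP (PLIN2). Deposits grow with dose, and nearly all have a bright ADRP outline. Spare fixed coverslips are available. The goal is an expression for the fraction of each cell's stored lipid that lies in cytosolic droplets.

Start with the lipid's route. LDL enters endolysosomes, and its cholesterol reaches droplets only after hydrolysis, export and re-esterification. Hemisuccinate can stall this processing. Bodipy stains both compartments, so its volume is

V = D + E + U,

where D is droplets, E is endolysosomes and U is unresolved material.

ADRP-ringed volume estimates D only if trapped lipid lacks rings. After this loading, however, ADRP can convincingly encircle lipid that appears to be endolysosomal. Ringed volume then includes much of E, so separating the terms requires testing those same structures for a lysosomal membrane.

Co-stain LAMP-2, ADRP and Bodipy, and draw intensity profiles in single slices. Set the ring threshold so that droplets in acetylated LDL controls score negative. LAMP-2 peaks flanking a Bodipy core assign a structure to E, regardless of ADRP. Only ADRP-positive structures without LAMP-2 rings enter D. Report D/V per cell, listing double-positive and unresolved fractions separately.

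The evidence comes from one cell line, and other laboratories' results are mixed, so check your assignments by electron microscopy. Endolysosomes have a bilayer, whereas droplets have a monolayer.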